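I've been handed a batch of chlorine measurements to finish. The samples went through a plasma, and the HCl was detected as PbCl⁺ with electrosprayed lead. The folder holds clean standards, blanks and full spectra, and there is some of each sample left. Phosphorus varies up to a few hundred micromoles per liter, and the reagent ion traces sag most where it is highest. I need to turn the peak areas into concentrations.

What I need is the loss of chlorine response, and those traces probably exaggerate it about threefold. Lead's aqueous formation constants point to chloride selectivity, so the PbH₂PO₄⁺ replacing my reagent ions likely keeps ionizing HCl. Normalizing to the traces would push my answers high.

I'll run one chlorine level across this phosphorus range, express each response as a fraction of the clean response, and divide my blank-subtracted areas by the matching fraction before applying the calibration. This behavior hasn't been established in complex matrices, so I'll also spike some leftovers and check recovery.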